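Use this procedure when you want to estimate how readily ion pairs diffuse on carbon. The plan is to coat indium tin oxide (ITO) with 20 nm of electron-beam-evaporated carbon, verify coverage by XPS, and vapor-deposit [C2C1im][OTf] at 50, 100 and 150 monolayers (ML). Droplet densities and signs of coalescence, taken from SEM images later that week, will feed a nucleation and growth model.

Two of these doses reach 100 ML, where this liquid already leaves ITO showing between large droplets. Small droplets in those gaps would enter your count as though they sat on carbon. The earlier XPS cannot rule this out.

1. Begin below 100 ML and check even those samples, since no safe dose is known.
2. Prepare dosed bare ITO to show the support's appearance, and identically handled, undosed carbon to reveal handling damage.
3. Compare both with your highest dose by high-magnification SEM, seeking ITO texture and small droplets in gaps.
4. Confirm suspect gaps by AFM step heights, because appearance alone cannot identify ITO.
5. If both coated samples have openings, fix the coating or handling. If only the dosed one does, reduce the dose and reimage.

Why does the carbon open? Nobody knows yet, and the evidence is only qualitative SEM imaging. The liquid might partly dissolve, displace or lift it, or free a poorly attached film. Fit the diffusion model only to doses that pass, excluding edges and damaged regions.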